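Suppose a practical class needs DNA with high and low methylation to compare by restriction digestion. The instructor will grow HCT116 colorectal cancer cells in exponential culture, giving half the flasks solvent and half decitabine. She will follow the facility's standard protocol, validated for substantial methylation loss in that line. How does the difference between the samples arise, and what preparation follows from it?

Keep the cells dividing throughout the established treatment. Decitabine enters DNA during replication and traps DNMT1, the enzyme that copies methylation onto new strands. With copying fully blocked, each doubling halves the level, so a starting level M becomes about M/2ⁿ after n doublings. Partial inhibition leaves more.

In early *Owenia* or *Nematostella* embryos, such analogs cause injury with little demethylation, which makes comparing compounds necessary. Here, substantial loss is already demonstrated for these cells under this protocol. Use decitabine as written and extract DNA from both groups.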